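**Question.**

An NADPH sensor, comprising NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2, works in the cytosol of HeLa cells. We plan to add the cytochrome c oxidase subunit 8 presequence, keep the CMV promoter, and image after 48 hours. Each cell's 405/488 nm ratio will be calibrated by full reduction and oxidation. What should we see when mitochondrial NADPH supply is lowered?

**Model answer.** Uneven expression is little concern, because the readout is a calibrated ratio. However, the protein must now cross membranes, and has been validated only where it is made. A correct address does not guarantee transport, which also depends on the cargo and the cell. In leaf cells kept dark, for instance, a protein bound for the chloroplast's internal membranes can stall in the surrounding fluid, probably for want of a light-driven proton gradient.

Here the cargo is the obstacle. Expect diffuse cytosolic fluorescence, so a weak response could be misread as mitochondria defending their NADPH well.

For unknown reasons, this sensor fails to accumulate in mitochondria with a 45-residue linker, whereas a 30-residue version arrives and responds equally well to NADPH in vitro. Shorten the linker to 30 residues and keep the ordinary presequence. Image both versions against a mitochondrial marker, and lower NADPH supply only once the short version is seen to overlap it.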